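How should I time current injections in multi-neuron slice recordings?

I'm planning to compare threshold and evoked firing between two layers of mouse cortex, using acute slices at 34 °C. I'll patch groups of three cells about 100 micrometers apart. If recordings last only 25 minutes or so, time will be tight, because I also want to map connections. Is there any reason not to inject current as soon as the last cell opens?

Allow 10 minutes after the latest seal, and shorten that only on the strength of a timing check in your slices.

In dense rat cortical cultures at room temperature, a pressurized pipette approaching and dimpling one neuron mechanically sets off a calcium plateau extending hundreds of micrometers. About a third of the neighbors join in, and their thresholds dip by around 2 mV before recovering. Those that spike repetitively also fire faster to stimulation. Input resistance doesn't clearly move, so a normal test pulse can't clear a cell. Whether warm slices do this is an open question, and you should treat it as possible.

For each cell, approach, indent, release pressure and seal with weak suction. Note the time, restarting the count with every seal. Discard cells with membrane injury or premature break-in. Gentler pressure probably reduces the plateau, but it doesn't replace waiting. Putting bath solution in the pipette won't prevent a mechanical trigger, either.

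Since the pause would consume much of your recording, the check is worth doing:

1. Let a patched cell settle, then measure its threshold and evoked firing.
2. Watch its membrane potential as you approach and seal a neighbor. Mark any cell that slowly depolarizes during the approach.
3. Repeat the measurements 1-2, 5 and 10 minutes after that seal.
4. Do this across pairs in both layers, and judge recovery from the marked cells. Averaging in unresponsive cells would dilute the effect.

If slices behave like the cultures, expect the marked cells to be more excitable at 1-2 minutes and near baseline by 5-10. Use their recovery time as your wait in both layers, and keep the full 10 minutes if you find no cells that depolarize.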